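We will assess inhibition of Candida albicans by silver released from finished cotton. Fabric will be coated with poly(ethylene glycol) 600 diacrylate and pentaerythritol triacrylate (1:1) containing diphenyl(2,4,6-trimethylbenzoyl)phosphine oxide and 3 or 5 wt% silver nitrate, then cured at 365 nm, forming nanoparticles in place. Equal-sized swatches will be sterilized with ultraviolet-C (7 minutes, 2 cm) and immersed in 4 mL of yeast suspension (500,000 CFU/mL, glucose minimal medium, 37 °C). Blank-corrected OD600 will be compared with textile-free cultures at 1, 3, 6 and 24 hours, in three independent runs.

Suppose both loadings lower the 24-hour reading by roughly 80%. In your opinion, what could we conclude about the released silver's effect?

Let's be a yeast cell dropped into this tube. Within minutes, the swatch wets and its soluble contents start reaching us. Unreduced silver salt comes first, followed by a slower supply from oxidizing nanoparticles. Chloride in the medium captures some, but there is little protein to shield us, so silver binds our thiols and damages membranes and respiration. If we assume roughly 20 mg of coating, the lower loading holds about 0.4 mg of silver. Releasing just 1% gives around 1 mg/L, a plausible inhibitory level.

What else reaches us? The ultraviolet-C is over before we arrive, and such a short exposure probably creates little new material. The bigger concern is what curing left behind, since no wash is described. A triacrylate-rich network stiffens before everything reacts, while oxygen, fibre shading and the forming silver particles all hinder curing. Residual acrylates and photoinitiator can then leach out, and acrylates attack the same thiols as silver. Losing 1% of that coating would give roughly 50 mg/L of organics, enough that we cannot assume they are harmless.

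Over the following hours, either exposure could lengthen our lag or slow our division, and the 24-hour turbidity would look the same. The textile-free cells meet neither. Equal inhibition at both loadings doesn't separate them, since it fits either similar dissolved silver levels or a shared carrier effect.

We could conclude that the finished fabric reduces 24-hour growth by about 80%, with no evident gain from the higher loading. Silver is the likeliest main contributor, but its share cannot be established from this comparison. We need silver-free coated cotton, identically cured and ultraviolet-treated, alongside plain cotton. If those cultures grow like the textile-free ones, we can reasonably credit silver. If they don't, we should wash or post-cure the swatches and measure inhibition against the matched carrier.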